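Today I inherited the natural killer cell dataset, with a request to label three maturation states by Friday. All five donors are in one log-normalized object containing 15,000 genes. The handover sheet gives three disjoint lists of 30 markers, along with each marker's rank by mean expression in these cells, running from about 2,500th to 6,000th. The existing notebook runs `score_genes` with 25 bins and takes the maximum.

I'll keep the notebook as it is and label by the highest standard score. With states this close, my concern would be markers in the top expression bin. That bin stretches so widely that controls can sit far above or below a marker, giving each list a different offset and sometimes letting one label take over. That is when I would need the closely matched controls of Adjusted Neighborhood Scoring.

Here, though, 15,000 genes divided into 25 bins puts about 600 in the top one. My most abundant marker ranks around 2,500th, several bins below it. All of these markers lie where bins are narrow, so their controls already have nearly the same mean expression. The source of the offset is missing.

So I'll score the three lists on the pooled object, assign each cell its maximum, and make my usual marker plots before sending the labels. I'll save the continuous scores too, since maturation is gradual and some cells will fall between states.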